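Dear colleague,

A spider that has sat for years in 95% ethanol on a warm shelf can still give thousands of coding sequences from its RNA. Drying probably slows the damage, and software can join overlapping fragments. People who assume otherwise spend seasons collecting again.

Insect brain slices offer a similar surprise. After protease has softened them for swelling in a gel, fresh antibodies can still improve their staining, possibly by reaching targets that escaped digestion. Both measurements live on remnants that are easily written off. That brings me to your project.

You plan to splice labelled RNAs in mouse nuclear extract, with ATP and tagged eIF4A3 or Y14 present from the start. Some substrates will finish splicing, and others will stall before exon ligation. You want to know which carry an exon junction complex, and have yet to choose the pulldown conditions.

You too must judge how much rough handling a signal can bear, and a small, protected structure often bears a great deal. Your equivalent of the shelf or the protease is a stringent wash. Ruling it out would probably leave eIF4A3 clinging to stalled spliceosomes, so you would overcount deposition.

In human extracts, eIF4A3 locked around RNA by MAGOH–Y14 survives 1% Empigen BB without crosslinking. Even Y14, attached indirectly, brings down spliced mRNA, while loosely recruited eIF4A3 is lost. For mouse, treat this as a suspicion. Split pilot reactions between mild buffer and 1% Empigen throughout binding and washing. Normal spliced RNA should come down with both baits in both buffers. A stalled substrate with a 15-nucleotide first exon should come down only with eIF4A3 in mild buffer. If so, score your substrates in Empigen.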